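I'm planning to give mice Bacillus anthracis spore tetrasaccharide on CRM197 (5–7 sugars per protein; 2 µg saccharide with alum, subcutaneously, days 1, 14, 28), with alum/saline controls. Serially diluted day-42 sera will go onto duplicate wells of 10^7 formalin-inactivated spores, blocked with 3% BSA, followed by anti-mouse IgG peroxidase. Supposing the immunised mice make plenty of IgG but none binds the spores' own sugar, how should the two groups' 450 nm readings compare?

The plate reports only IgG that remains bound after washing, so abundant antibody gives no signal unless something in the well retains it. With binding to the native sugar excluded, the question is whether the remaining antibodies have another target.

Much of the response will be against CRM197, and some may be against the linker. To raise the readings appreciably, these antibodies would need to recognise an accessible spore epitope across several dilutions. CRM197 is a diphtheria toxin variant with no expected counterpart on the spore surface, and the synthetic linker is absent from both the spores and the BSA block. Formalin treatment could create shared adducts if the carrier were also formaldehyde-treated, but CRM197 is genetically detoxified and ordinarily needs no such treatment. Substantial cross-reaction is therefore unlikely, although serum from carrier-only mice would be a useful check on any unexpected positive.

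Nonspecific adsorption of IgG to spores is also possible. However, control serum already contains plenty of IgG, both groups receive alum, and immunisation usually changes total IgG far less than it changes specific titre. Any resulting difference should be small, confined to the most concentrated sera and quickly lost on dilution.

The two groups should therefore give similarly low 450 nm readings, near background, with essentially overlapping dilution curves. A strong signal that titrates well beyond the controls would not be expected under the stated supposition.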